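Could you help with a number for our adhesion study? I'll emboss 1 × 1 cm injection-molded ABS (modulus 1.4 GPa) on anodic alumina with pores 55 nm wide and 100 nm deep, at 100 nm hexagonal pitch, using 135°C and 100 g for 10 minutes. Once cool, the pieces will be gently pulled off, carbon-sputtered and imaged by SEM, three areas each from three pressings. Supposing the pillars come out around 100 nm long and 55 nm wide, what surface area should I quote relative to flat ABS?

Let's start with one hexagonal cell, whose area is 0.866 × 100², or about 8,660 nm². The pillar top and surrounding floor together equal that footprint, so we add only the sidewall, π × 55 × 100, or about 17,280 nm². That gives a ratio of 3.0.

Could pulling off the mold distort the pillars? They would be cool and glassy, with an aspect ratio below two, so we expect them to release fairly well. Their supposed dimensions also match the pores, whereas substantial stretching would leave longer, thinner pillars and breakage would leave stumps. Even a 10% length error moves our ratio by only 0.2.

We should also allow for shape and coating. Fully hemispherical tips at the same total height would give about 2.7. If carbon adds roughly 2 nm per side, the true width is 51 nm and we get about 2.85. Neither changes the approximate answer.

We can quote about three times the area of flat ABS, an increase of roughly 200%, or 3 cm² per fully patterned 1 cm² face. We should label it as geometric area calculated from SEM dimensions, since the area that an adhering object actually touches may be smaller.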